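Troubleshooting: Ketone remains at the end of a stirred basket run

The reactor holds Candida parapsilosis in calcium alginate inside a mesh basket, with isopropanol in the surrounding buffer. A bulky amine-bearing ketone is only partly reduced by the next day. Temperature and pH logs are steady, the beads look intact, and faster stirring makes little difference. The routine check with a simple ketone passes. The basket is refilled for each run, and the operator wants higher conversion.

**Possible cause.** The gelling ion may be costing conversion. Calcium is usually treated as an inert support ingredient, but fresh zinc alginate can give this yeast substantially higher conversion on difficult ketones. A quick-reacting check compound reaches its plateau in both gels, so passing that check does not clear the beads.

**Remedy.** Prepare a zinc charge and a matching calcium reference.

1. Make a solution of 0.8 g sodium alginate in 40 mL water at 50 °C and allow it to cool.
2. Blend in 4 g lyophilized yeast in 20 mL water, stirring for an hour.
3. Dispense equal portions dropwise into chilled 2% w/v zinc chloride and chilled 2% w/v calcium chloride to obtain 1.5–2 mm beads.
4. Harden for 12 hours and rinse in three changes of 50 mM Tris, pH 7.5.
5. Test in shaken flasks at 30 °C, using 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 4% v/v isopropanol and the problem ketone at 10 mM. Add a free-cell flask with the same biomass and substrate level.
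6. Assay at 2, 4, 8 and 24 hours. If zinc leads and enantiomeric excess is acceptable, confirm the gain in the basket.

**Common objections.** Operators often avoid zinc because it can harm cells or bind amines. The benefit can nevertheless survive both the full cure and an amine-bearing substrate. The yeast's zinc-containing reductase can restore NADH using isopropanol, which may make viability unimportant, although the reason for the gain has not been established.

**Limits.** Zinc may stay ahead for a few cycles, but it loses activity faster, so favor calcium if one charge must serve many runs. Avoid copper and nickel, which leave little or no activity. This unoptimized procedure has thin support from a single strain and may not transfer to glucose regeneration or reductases that do not use zinc.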